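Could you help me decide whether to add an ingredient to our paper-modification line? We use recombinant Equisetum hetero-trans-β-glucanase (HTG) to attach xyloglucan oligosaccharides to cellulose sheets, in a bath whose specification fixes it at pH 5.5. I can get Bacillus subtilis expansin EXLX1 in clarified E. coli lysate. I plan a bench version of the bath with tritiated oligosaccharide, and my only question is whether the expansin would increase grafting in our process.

Most people would first try the expansin at the bath's own pH, and here they would be right. That choice causes trouble when the aim is to establish whether an expansin preparation is active, because its stimulation of HTG is slight or absent at pH 5.5 and strongest at 4.5. Your bath is fixed at 5.5, though, so a gain at 4.5 would be one you could never collect.

1. Reproduce the bath's temperature and treatment time, and confirm that the complete mixture reads pH 5.5.
2. Treat triplicate pieces of your sheet with expansin lysate or matched empty-vector lysate, so that lysate effects are not credited to expansin. Include bovine serum albumin throughout, and run inactive-HTG blanks.
3. Stop the reactions, wash out ungrafted label and count the cellulose.
4. Subtract the blanks and divide the expansin counts by the control counts.

Expect a ratio near 1, which would be a valid answer about your bath. Leave expansin out unless the ratio at pH 5.5 shows a reproducible gain large enough to pay for it.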